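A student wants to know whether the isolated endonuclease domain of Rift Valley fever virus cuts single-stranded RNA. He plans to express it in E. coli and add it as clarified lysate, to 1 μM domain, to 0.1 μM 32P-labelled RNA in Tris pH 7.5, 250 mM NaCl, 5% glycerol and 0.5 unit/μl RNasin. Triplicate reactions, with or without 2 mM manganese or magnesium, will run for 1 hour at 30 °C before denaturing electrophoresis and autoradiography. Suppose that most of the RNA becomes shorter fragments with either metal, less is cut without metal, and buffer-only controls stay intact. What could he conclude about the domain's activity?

The thing to consider is what else enters the tube with the domain. Clarified E. coli lysate contains many ribonucleases. RNase E, RNase II and others use divalent metals, while RNase I needs none. RNasin inhibits the RNase A family and offers little protection against these bacterial enzymes, and 250 mM salt will not silence them.

That background is likely to be large. Even with good expression, enough lysate to supply 1 μM domain could readily degrade 0.1 μM RNA in an hour. Host enzymes alone would give some cutting without added metal and more with magnesium or manganese, exactly the pattern proposed. Intact buffer controls show only that the buffer and RNA are clean.

He could conclude that the lysate contains metal-stimulated RNase activity, but could not assign any of it to the viral domain, which might be inactive. He should purify the domain by affinity chromatography followed by ion exchange or gel filtration, and prepare a folded mutant lacking a metal-binding catalytic residue and an empty-vector mock in the same way. Cleavage that co-elutes with the domain and is absent from both controls would support the claim that it cuts single-stranded RNA.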